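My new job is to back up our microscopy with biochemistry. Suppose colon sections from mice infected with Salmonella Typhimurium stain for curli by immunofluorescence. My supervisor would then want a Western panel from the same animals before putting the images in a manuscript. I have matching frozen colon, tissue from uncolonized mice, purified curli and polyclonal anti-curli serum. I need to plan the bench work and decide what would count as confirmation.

I should extract with three rounds of formic acid, freezing and lyophilization, and transfer the gel with its wells still on. With just one treatment, infected mouse colon leaves its anti-curli signal at the top of the well, even though purified curli produces the expected bands. If I looked only at monomer height, I could end up rejecting good images because my standard seemed to prove that the extraction worked.

I'll start by powdering each colon under liquid nitrogen. Each 50 mg portion gets 500 µL of 1× SDS sample buffer and a 10-minute boil. I'll pellet the insoluble material at 25,000 × g for 5 minutes and give it two water washes.

Then comes the part to book equipment for. The pellet gets 500 µL of 90% formic acid in the hood, 1 hour at −80°C, and 24 hours on the acid-compatible lyophilizer. I repeat all of that twice more, so I need the machine for a little over three days.

The dried material goes into 50 µL of 1× sample buffer. After a 2-minute spin at 25,000 × g, I'll load 20 µL of supernatant, unboiled. Acid-treated purified curli will show me where monomer and dimer run, and uncolonized colon will go through every step with the samples. The stacking gel and wells go onto the membrane with everything else before I probe with the antiserum.

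What counts as confirmation? I want CsgA subunit bands in the infected tissue and none in the uncolonized control. Signal in the well alone won't settle anything, since the serum might be binding there nonspecifically.

I should also warn my supervisor that some infected animals give no bands even after three rounds. A blank lane cannot separate absent curli from scarce or poorly recovered curli, so it would not overturn the staining. I'll describe animals with specific bands as confirmed by immunoblot and label the others "CsgA not detected" in the legend.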